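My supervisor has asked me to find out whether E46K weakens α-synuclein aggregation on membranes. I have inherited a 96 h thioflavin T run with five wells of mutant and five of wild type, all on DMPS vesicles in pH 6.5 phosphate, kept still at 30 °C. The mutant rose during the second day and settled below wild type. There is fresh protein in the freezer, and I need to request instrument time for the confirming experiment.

These curves arise as dye binds to fibrils, and their height depends on fibril form as well as amount. E46K can develop in stages, rising again around the sixth day and near two weeks, until it is fifty or more times brighter than wild type. My inherited plateau is probably just its first step, and another four-day run would repeat the mistake.

I will therefore request 600 h and record no fewer than 400, reading every 20 minutes. The nonbinding plate gets foil and 0.01% sodium azide, and the fixed gain must leave wild type under 1% of the detector range. If wells are still climbing at the end, I will extend the run or say so.

Steady fluorescence can hide structural change, so I will take an initial circular dichroism spectrum and reserve wells for spectra and electron microscopy at 200, 400 and 600 h.

The timings rest on one laboratory's experience, so I will check late steps with independent preparations. I will compare the proteins at several matched times and measure leftover soluble protein before saying which aggregates more.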